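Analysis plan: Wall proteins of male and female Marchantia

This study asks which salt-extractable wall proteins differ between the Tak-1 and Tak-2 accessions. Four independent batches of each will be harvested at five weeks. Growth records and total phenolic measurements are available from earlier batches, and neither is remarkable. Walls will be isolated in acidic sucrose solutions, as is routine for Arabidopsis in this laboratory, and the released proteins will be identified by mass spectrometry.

**Critical requirement.** No sample will be homogenized until its buffer contains 10 mM tris(2-carboxyethyl)phosphine (TCEP), 20 mM dithiothreitol (DTT) and polyvinylpolypyrrolidone (PVPP). Mature Marchantia can brown severely despite DTT and ordinary phenolic totals, probably because its walls retain phenolics and it is rich in polyphenol oxidases and peroxidases. The products can bind proteins and obscure their identification, and the color persists through gel filtration. Very little DTT is in its reactive form at pH 4.6, whereas TCEP retains activity.

**Preparation.** Each replicate will use 35–40 g of washed thallus tips.

1. The base medium will be 5 mM sodium acetate, 0.4 M sucrose and, initially, 1% PVPP.
2. Both reductants and protease inhibitors will be added immediately before use. The pH will then be corrected to 4.6 to offset the acidity of TCEP hydrochloride.
3. Tissue will be blended in excess medium (30 seconds, 4°C) and centrifuged (30,000 g, 15 minutes). This will be repeated in acetate with 0.6 M sucrose, followed by 1 M.
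4. Walls will be washed extensively with acetate over 25 µm mesh, powdered in liquid nitrogen and lyophilized.
5. Two extractions with 0.2 M calcium chloride will precede two with 2 M lithium chloride, all in acetate. The four extracts will be combined and desalted.

**Quality control.** A pilot of each accession will set the final harvest, assuming roughly 20 µg of protein per gram of fresh tissue. Light brown extracts are acceptable because phenolics remain present. SDS-PAGE bands must be distinct and consistent, and predicted wall proteins should make up about 30–45% of identifications.

**Interpretation.** Accessions will be compared with batch as the unit of replication, and conclusions will exclude covalently anchored proteins. TCEP is supported by reduced color and workable proteomics in this species alone. Its best dose and mechanism are unsettled, and we will claim no increase in identifications.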